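To learn how salt alters the phenolic compounds in melon sprouts, you harvest at one visible stage and extract. But some sprouts reach that stage a week late and, for unknown reasons, respond differently. Grind both harvests together, and a steep rise confined to the early sprouts becomes a modest one. Whenever material that responds shares a tube with material that doesn't, the response looks smaller than it is.

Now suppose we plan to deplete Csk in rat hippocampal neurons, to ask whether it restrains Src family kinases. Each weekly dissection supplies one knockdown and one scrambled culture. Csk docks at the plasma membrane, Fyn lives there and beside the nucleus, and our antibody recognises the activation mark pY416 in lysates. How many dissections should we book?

Before counting, ask what goes into the tube. We'd be combining compartments that need not respond alike, and the smaller the resulting difference, the more replicates it takes to see. Surface kinase corresponds to our early sprouts, and internal kinase to the late ones. We could dissect for months and wrongly decide that Csk does nothing.

In mouse cortical neurons, knockdown can raise activation near the membrane while lysate pY416 hardly shifts, probably through such dilution. For hippocampal cells that's a suspicion, so book a pilot first.

We can't pick compartments by hand, as we can sprouts. Instead, biotinylate the intact cells' surface for 30 minutes at 4°C, quench, and lyse in 1% Triton without SDS, so that the kinases stay with the labelled proteins. Collect these on streptavidin and blot pY416 in pull-down and input. Local activation should lift the pull-down while the input holds steady. If so, calculate your replicate number from the paired change in the pull-down-to-input ratio and its scatter.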